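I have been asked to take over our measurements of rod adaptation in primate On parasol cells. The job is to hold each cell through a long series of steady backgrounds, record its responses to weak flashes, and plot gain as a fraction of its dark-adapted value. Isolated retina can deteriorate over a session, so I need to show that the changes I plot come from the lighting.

My first instinct is to keep revisiting darkness, but a control only helps if a healthy cell gives the same answer each time. Dark gain will not reliably do that. The circuit suppresses small signals there, leaving gain dependent on flash size and slightly under its maximum. Earlier illumination seems to loosen this suppression without needing to bleach much pigment, and the resulting boost could conceal deterioration. I have no well-established recovery time to rely on.

That gives me one opportunity for dark data, at the very beginning, and I will use several flash strengths. Backgrounds shown to a previous cell count too, so I want a fresh piece each time.

My recurring control will be about 0.05 isomerizations per rod per second, where small responses scale linearly. I will measure it immediately after the dark series and after every test level, always with the same flash. For gain, I will subtract the preflash baseline and divide by flash strength. If settled control gain moves beyond its uncertainty and stays there, I will discard that stretch. My plots will show gain against both this control and the original dark value, with its flash strength noted.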